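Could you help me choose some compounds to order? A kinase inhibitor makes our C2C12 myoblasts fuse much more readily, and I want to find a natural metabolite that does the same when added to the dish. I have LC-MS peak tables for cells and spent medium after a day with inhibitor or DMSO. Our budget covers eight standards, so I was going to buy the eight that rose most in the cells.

Before ordering, run a small targeted comparison of DMSO, your inhibitor and a relative that reaches the kinase without promoting fusion. Large increases may have nothing to do with fusion. Put first whatever only your inhibitor changes, whether up or down, because a metabolite that cells export can fall inside them and still work when added. Integrate each candidate in the raw medium files without an intensity threshold, since dilution can hide it from peak picking. Promote those rising there, keep undetectable ones, and test the leaders across doses for fusion and viability.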